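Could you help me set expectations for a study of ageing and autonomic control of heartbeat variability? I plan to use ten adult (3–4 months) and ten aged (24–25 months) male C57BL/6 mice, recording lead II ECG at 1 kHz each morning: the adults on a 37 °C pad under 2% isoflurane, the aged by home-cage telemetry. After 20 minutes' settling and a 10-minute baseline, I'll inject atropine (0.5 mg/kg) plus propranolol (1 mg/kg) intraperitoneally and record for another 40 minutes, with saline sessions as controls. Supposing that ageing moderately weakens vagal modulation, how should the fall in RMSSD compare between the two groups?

Your adults will be under isoflurane while your aged mice are awake, so age and anaesthesia are completely confounded. That would be tolerable if isoflurane barely affected RMSSD, but at 2% it depresses autonomic reflexes and cardiac vagal modulation, alters breathing, and acts on the sinus node itself. Its effect could easily match or exceed a moderate effect of ageing, and it falls on just the group you expect to have the stronger vagal signal.

Under matched, conscious conditions, I would expect adults to start with higher RMSSD and show the larger absolute fall, as both groups drop towards a low residual variability after blockade. In your design, the adults will probably have lost much of their vagal modulation before you inject, leaving little for atropine to remove. The awake aged mice will retain their weakened but working modulation. The age difference is therefore likely to shrink or reverse, with the aged mice plausibly showing the larger fall. You could wrongly conclude that ageing preserves or increases vagal control.

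The saline sessions won't rescue this. They estimate injection effects and drift within each condition, but cannot reveal how an anaesthetised adult would have responded awake. Expressing the fall as a percentage won't help either, because anaesthesia changes the share of baseline variability that is autonomic.

I would record both ages by telemetry, with the same surgery, one to two weeks of recovery, and the same room temperature and time of day. Counterbalance the saline and blockade sessions, and compare quiet periods after the handling response has subsided. Exclude ectopic beats and report mean RR interval alongside RMSSD, since variability depends on heart rate. If you cannot implant the adults, use the same conscious, non-invasive ECG method for both ages. Anaesthetising both groups would remove the mismatch, but would also suppress much of what you want to measure.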